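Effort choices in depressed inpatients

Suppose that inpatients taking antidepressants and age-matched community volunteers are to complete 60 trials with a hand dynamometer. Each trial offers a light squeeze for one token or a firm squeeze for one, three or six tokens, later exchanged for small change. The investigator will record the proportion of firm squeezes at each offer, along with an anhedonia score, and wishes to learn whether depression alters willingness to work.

Begin with individual totals. In some grip-task samples, roughly one depressed patient in four takes the hard option every time, about triple the proportion among controls. This subgroup lifts the patient mean where extra effort earns nothing, so that patients in general appear more willing to work. The finding varies between laboratories and must be checked in each dataset.

Count the people in each group who score 60 out of 60. Then calculate three patient-control differences with confidence intervals: at one token, at six tokens, and in the increase between them. Calculate the anhedonia correlations as well. Do everything once with all participants and once without those scoring 60.

A patient deficit at six tokens may appear only in the second analysis. It could well have been hidden by the subgroup, but deleting more top scorers from one group lowers that group's mean automatically, so it should be described as provisional.

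When the subgroup is small and balanced and the estimates are stable, report the counts and retain the full sample. In any other case, present the rates and both sets of results.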